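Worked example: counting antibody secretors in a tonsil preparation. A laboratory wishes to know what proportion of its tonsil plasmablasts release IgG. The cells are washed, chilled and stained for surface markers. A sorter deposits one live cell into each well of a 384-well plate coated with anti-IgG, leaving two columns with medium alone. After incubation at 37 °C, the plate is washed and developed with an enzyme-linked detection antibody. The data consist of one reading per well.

The natural first analysis is to compare each well with the cell-free wells and count those clearly above background. That analysis is sound for this plate.

A different treatment is needed when concentrated secreting cells share liquid with many capture surfaces, as in bulk loading of nanovials. IgG released during loading then binds surfaces belonging to other cells and cannot be washed off. The remedy there is soluble anti-IgG, added to the cells beforehand and removed before warming.

In this example, each cell first meets a capture surface when it is alone in its own well. The sorted droplet carries only nanoliters of liquid from a washed suspension, and no liquid is shared between wells. Adding a blocker to the wells would merely compete with the coating for the real signal.

The analyst therefore sets a cutoff, such as the blank mean plus three standard deviations, and divides the number of positive wells by the number that received a cell. Missed deposits and cell death make this estimate somewhat low.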